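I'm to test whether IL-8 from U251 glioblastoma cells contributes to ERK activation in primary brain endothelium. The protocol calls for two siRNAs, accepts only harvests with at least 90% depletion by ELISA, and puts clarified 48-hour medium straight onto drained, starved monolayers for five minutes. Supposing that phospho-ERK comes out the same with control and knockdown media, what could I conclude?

The usual objection would be failed silencing, but the ELISA requirement disposes of that. What bothers me is declaring no effect from one intense stimulus. Dose-response curves flatten at the top, and along that stretch very different inputs look alike. I'm reminded of bloodstream trypanosomes, parasites with so much surplus mitochondrial ATPase that losing most of it leaves their growth unchanged.

For me, the surplus would be IL-8 and the unmoved outcome phospho-ERK. To illustrate with simple binding, a ligand at 100 times its half-maximal concentration gives 99% of maximum, and removing nine tenths still leaves 91%. My blot would miss that, and Gro-α or VEGF could narrow the gap further. Writing "IL-8 does not contribute" would be unjustified.

Equal bands would therefore be inconclusive: glioblastoma medium at full strength can conceal a good knockdown, probably by saturation. I'll first test control medium neat and at 1:5, 1:20, 1:50 and 1:100, carrying on until the band fades. Then I'll compare both media at one dilution just off the plateau, starting near 50 µL plus 950 µL of serum-free medium. If a difference emerges, I'll report that IL-8 contributes at that dilution, alongside the undiluted result.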